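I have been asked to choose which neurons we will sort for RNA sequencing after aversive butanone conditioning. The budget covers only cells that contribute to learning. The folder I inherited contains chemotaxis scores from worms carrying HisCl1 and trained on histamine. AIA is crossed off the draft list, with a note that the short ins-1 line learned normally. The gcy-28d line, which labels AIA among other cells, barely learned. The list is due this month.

I cannot drop AIA yet. Other neurons could have masked its loss in the narrow line, and we would then omit a relevant cell from sequencing. The gcy-28d animals give me a defect I can try to reverse. I will introduce sense and antisense HisCl1 constructs under the long ins-1 promoter, then compare histamine-treated animals with and without them. If freeing AIA brings learning back, it goes on my list. I also need a matching GFP knockdown to check specificity, remembering that faint ASI labeling could hide an effect there.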